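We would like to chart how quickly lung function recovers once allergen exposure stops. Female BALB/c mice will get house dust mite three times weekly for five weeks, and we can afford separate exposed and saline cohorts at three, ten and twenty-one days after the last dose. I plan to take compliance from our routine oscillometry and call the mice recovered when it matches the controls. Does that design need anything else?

It needs a starting deficit to follow. At day three in this model, oscillometric compliance is already near normal and partial pressure–volume loops show little loss, so you could declare recovery while compliance measured from degassed lungs is still down by about a third.

Make that full-range measurement your primary outcome. In each cohort, finish oscillometry, then degas by oxygen absorption under deep anesthesia, ramp to 40 cmH₂O and deflate to −10 cmH₂O. The procedure is terminal, so you will need those separate cohorts. At each date, plot the shortfall in compliance as a percentage of the matching saline mean.

Is this certain to give you a recovery curve? You can rely on the early deficit in these mice, and you should expect about half of it to remain at day ten. Day twenty-one is worth trying, but I cannot promise a measurable difference that late.

Anchor the series at day three, size the day-ten groups for a deficit near one sixth, and present the curve as recovery of full-range compliance.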